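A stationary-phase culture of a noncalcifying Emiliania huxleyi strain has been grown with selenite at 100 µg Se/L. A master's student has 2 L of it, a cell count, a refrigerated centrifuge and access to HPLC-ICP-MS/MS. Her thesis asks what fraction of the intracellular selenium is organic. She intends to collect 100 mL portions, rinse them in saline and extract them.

**1. How would her plan bias the answer?**

It would understate the organic fraction. Saline dilutes trapped medium, but selenite attached to the cells can survive rinsing and enter the extract as though it came from within.

**2. How should she prepare the cells?**

She should put phosphate in every wash, as it probably displaces selenite from surface sites. Filters can retain extra selenite, so she pellets the culture (5,700 × g, 20 minutes, 4 °C). She washes three times with ice-cold 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, spinning each time (3,800 × g, 10 minutes, 4 °C). The pellet goes straight into liquid nitrogen.

**3. What would show that this worked?**

Only the extracts can tell her, because a clean rinse can coexist with bound selenite. She compares portions given one, two or three washes, with and without phosphate. Per cell, selenite should flatten out while organic species stay constant. Declining organic peaks suggest leakage or lost cells. Whatever selenite remains is reported as putative and wash-resistant, since its location is unproven.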